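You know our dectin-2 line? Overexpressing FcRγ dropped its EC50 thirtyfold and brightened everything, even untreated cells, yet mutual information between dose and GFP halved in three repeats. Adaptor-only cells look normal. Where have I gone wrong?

You probably haven't gone wrong. EC50 measures sensitivity, whereas mutual information measures how well a cell's GFP distinguishes doses, so one can improve while the other falls. I'd consider three explanations, in this order:

1. Dectin-2 is probably recognising the culture's own high-mannose glycans. Extra FcRγ amplifies this weak signal, raising the floor and increasing overlap between doses. Bright untreated cells and normal adaptor-only cells fit this. FcRγ also helps dectin-2 reach the surface, so stain for surface receptor, then sort for lower expression or use a weaker FcRγ promoter.
2. Your old dose series now sits mostly on the plateau. Mutual information depends on the doses chosen, so extend the series at least a hundredfold downwards in threefold steps, keeping a zero. Compare channel capacity too, which optimises the dose weighting.
3. The brighter cells are hitting the detector limit. Look for a pile-up at the top of the scale, and rerun both lines at lower gain if needed.

Start by overlaying the untreated and top-dose histograms you already have for each line. Greater overlap with extra FcRγ supports the first explanation, while well-separated extremes with most doses bunched at the top support the second. Use equal cell numbers and the same estimator throughout.

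To test self-recognition, culture in 25 mM mannose, 25 mM galactose or ordinary medium for 48 hours, since GFP clears slowly, then read after a 16-hour mock stimulation. A drop only with mannose, which competes for dectin-2, supports it. Residual signal could be incomplete competition, lingering GFP or spontaneous signalling. Mannose also affects metabolism, so check that it spares an unrelated pathway.

If capacity stays lower with suitable doses and everything on scale, the loss is a real result. Keep the original line for discriminating doses, and try the new one for detecting weak ligands.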